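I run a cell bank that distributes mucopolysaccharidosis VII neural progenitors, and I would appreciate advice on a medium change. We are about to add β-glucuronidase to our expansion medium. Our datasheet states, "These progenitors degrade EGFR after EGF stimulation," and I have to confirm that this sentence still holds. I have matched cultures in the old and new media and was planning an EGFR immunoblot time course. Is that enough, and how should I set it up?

A rushed blot could understate receptor loss if EGF in your expansion medium has already lowered the baseline. Give both sets of cultures the same EGF-free interval first.

Otherwise, your plan is sufficient. EGFR in progenitors misleads when it is used to vouch for other receptors or for neurons, which can develop a cargo-selective defect that enzyme corrects. Your datasheet names one receptor at one cell stage, and you are measuring exactly that. You need neither differentiation nor an additional receptor.

Expose the cells to 200 ng/mL EGF for 15 minutes at 4°C, then replace it with ligand-free medium at 37°C. Lyse wells at 0, 0.5, 4 and 24 hours and probe for EGFR and actin. The percentage left is 100 times the EGFR/actin ratio at each harvest, divided by the ratio at time zero. Repeat with independent cultures, using the old medium as your reference. If cells in the new medium show clear, comparable loss, keep the sentence as written.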